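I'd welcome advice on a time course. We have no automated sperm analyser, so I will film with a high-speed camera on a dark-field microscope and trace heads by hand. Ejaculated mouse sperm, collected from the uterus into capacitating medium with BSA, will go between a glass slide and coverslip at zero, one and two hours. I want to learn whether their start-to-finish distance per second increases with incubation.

On bare glass, most fresh ejaculated mouse sperm become tethered by the head despite BSA, unlike epididymal sperm. Tethering eases with incubation, so your curve could rise without anyone's sperm swimming faster. Tracing only free cells would select a shifting subset. Dry 0.5% (w/v) agarose in purified water onto slides and coverslips overnight. Find out whether that suffices by dividing a fresh sample between bare and coated glass at equal depth, scoring attachment in about 200 motile cells apiece and checking that beating stays as strong. Film every time point on one surface that leaves few fresh cells tethered.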